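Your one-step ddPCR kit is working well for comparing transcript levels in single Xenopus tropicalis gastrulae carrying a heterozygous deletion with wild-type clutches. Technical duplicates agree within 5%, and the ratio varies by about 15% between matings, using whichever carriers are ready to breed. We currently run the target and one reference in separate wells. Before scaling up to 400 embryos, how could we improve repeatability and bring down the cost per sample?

Duplex the target and reference to cut cost, and use wild-type siblings as controls to improve repeatability. Your duplicates are already tight, so the larger gain is in the matings.

1. Fix the cross direction. Carrier mothers may load eggs differently, so use carrier males with wild-type females, unless maternal effects are your question. Sorting your existing ratios by carrier sex may explain some of the 15%.
2. Compare within each clutch. Keep some lysate for DNA genotyping before DNase treatment, and spread the embryos over eight to ten matings, treating clutch as a block.
3. Synchronize fertilization, hold temperature constant and collect at one morphological stage, since gastrula transcripts change quickly.
4. Use FAM and HEX probes, starting at 900 nM primers and 250 nM probe, with a 55 to 65°C annealing gradient. Compare duplex and separate wells on about a dozen samples. Choose a moderately expressed reference so both channels retain negative droplets, and check its stability against a second one.
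5. Run one well per embryo, duplicating about 10% and repeating wells below 10,000 droplets. Include pooled RNA, no-RT and no-template controls on each plate.

That takes you from 1,600 wells to roughly 460. If the reference saturates at the input your target needs, run it separately on diluted RNA, where dropping duplicates still nearly halves the cost.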